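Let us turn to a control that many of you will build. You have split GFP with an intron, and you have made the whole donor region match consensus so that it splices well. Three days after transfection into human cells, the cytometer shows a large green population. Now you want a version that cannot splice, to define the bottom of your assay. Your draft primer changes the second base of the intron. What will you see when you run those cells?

Redraw that primer to change both of the first two intron bases. With consensus flanks, changing either alone leaves a substantial green population, possibly approaching the parent's, even though such mutations cripple natural genes. The flanks probably keep U1 paired, and abundant plasmid lets imperfect splicing carry cells over your gate. Darkness takes two hits: both donor bases, or one plus an altered flank, meaning the last exon base or intron positions three to six. This rests on one intron, so check your double mutant beside the parent, with a transfection marker.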